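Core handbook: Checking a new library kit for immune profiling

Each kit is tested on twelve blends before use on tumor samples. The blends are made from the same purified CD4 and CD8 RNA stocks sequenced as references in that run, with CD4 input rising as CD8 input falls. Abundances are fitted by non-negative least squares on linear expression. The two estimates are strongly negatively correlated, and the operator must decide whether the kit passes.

1. Keep the usual gene list. Repeatedly pruning each sample's top gene is meant for anticorrelation caused by genes far higher in tumors than the references explain. These blends contain only reference RNA, and their inverse relationship was pipetted in.
2. Plot each estimate against its known input, because recovery of the series is what tests the kit.
3. Pass the kit if both subsets track their inputs within the core's normal tolerance. The negative correlation is expected and needs no correction.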